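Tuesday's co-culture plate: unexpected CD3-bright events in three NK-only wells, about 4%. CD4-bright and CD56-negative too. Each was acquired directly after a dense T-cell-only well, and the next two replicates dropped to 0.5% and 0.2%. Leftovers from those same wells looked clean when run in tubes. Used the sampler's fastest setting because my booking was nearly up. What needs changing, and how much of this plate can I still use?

This is sampler carryover. The events look like T cells, follow dense T cell wells, fade with each replicate and are absent in tubes, so your cultures are fine.

For the next run:

- Use standard mode with a larger wash volume or extra rinses.
- Acquire NK-only wells first and dense T cell wells last, with two buffer wells between groups.
- Dilute dense samples to about 1 to 2 million cells/ml.
- Test the settings with a T cell well followed by three blanks, aiming for under 0.1% carryover. If it persists, clean the probe, tell the facility and use tubes meanwhile.

Much of Tuesday's plate should be usable, but check it in acquisition order, because carryover will also be hiding in co-culture wells.

- NK phenotypes gated on CD3-negative, CD56-positive singlets should be unaffected, unless the preceding well contained many NK cells with a very different phenotype. In wells with activated T cells, though, NK cells can pick up CD3 and fall outside that gate. Check whether including CD56-positive, CD3-positive singlets with little or no CD4 changes your result. If so, label the NK cells with CFSE before mixing next time and gate on the dye.
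- For the three affected wells, use the tube results for purity and record the substitution. Flag the following replicates too.
- For counts, T cell readouts and rare events, estimate carryover by dividing the stray T cell count by the preceding well's count. Apply that fraction across the plate, and rerun or exclude wells where it could change your conclusion.

When time is short again, fix the plate and run it the next morning.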